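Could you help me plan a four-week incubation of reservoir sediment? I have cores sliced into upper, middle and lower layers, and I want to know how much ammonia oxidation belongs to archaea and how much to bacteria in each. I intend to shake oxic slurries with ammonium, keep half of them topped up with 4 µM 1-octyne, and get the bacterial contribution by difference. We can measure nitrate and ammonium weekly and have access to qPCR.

The nitrate in an octyne bottle is produced through archaeal activity plus whatever bacterial activity survives. In sediment, roughly a tenth to over half of bacterial activity can survive despite topping up. Subtraction can therefore make minor archaea look important and create a false depth trend. The evidence comes from limited gene counts and modeling, and the cause is untested, so check each layer.

1. Prepare uninhibited, octyne, acetylene and no-ammonium bottles, ideally with several octyne doses.

2. Calculate rates from nitrate, because nitrogen released by sediment masks ammonium consumption.

3. Measure bacterial and archaeal amoA at the start and end of every treatment. This matters most. Bacterial growth with nitrate production under octyne indicates incomplete inhibition, assuming growth requires ammonia oxidation. Standard primers miss comammox, so assay them separately or note that the bacterial share may include them.

4. Compare archaeal growth among treatments. Similar growth under acetylene suggests it is unrelated to nitrification, and high abundance does not establish activity.

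5. Where inhibition is validated, subtract. Where it is incomplete, fit all treatments jointly for each layer, giving each group these equations:

   r = f × vmax × B × C/(K + C)

   dB/dt = Y × r − k × B

   Here vmax is maximum rate per cell, B cell density, C ammonium, K half-saturation, Y yield and k decay. The remaining activity f is one without inhibitor, zero with acetylene, and estimated for bacteria under octyne. Assume one amoA copy per archaeon and three per bacterium. The summed rates give nitrate production. Add ammonium release, assimilation and nitrification-independent archaeal growth if needed.

6. Use Bayesian fitting with literature priors, log-transform nitrate and gene counts, and give scarce measurements extra weight.

7. Integrate each group's uninhibited rate to obtain its share, and report f for each layer. Distrust shares from poor fits, and flag parameters that merely reproduce their priors.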